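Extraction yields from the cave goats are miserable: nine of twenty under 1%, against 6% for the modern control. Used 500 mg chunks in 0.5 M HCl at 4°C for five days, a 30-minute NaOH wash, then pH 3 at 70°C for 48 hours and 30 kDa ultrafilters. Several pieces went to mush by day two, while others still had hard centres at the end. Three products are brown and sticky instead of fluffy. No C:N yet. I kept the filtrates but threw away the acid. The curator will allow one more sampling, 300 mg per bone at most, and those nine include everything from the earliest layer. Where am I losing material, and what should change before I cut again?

My best bet is that degraded collagen is passing through the ultrafilters, with more lost from the pieces that went to mush. Hard centres mean others never fully demineralised.

Before cutting, freeze-dry and weigh the filtrates, desalting on a rinsed 3 kDa filter if needed. Run these and the products for C:N, looking for 2.9–3.6 with roughly 30% carbon and 11% nitrogen or more. Good collagen there may spare you resampling. Brown stickiness suggests humics, salts or degraded protein. Return any surviving hard residues to acid.

If the filtrates hold little, the collagen went out with the washes or was never there. Measure nitrogen on a few milligrams of leftover bone. Above about 0.7% is promising, while below 0.5% rarely justifies cutting.

Next time, use even 1–2 mm fragments in 0.2 M HCl at 4°C, check twice daily, and stop each when it softens. Centrifuge at every change and keep all the liquids. Use NaOH only on dark samples, at 0.025 M for 10–15 minutes. Gelatinise at pH 3 and 70°C for about 20 hours, remove particles, and freeze-dry without ultrafiltration. For bones that disintegrated, neutral 0.5 M EDTA is gentler, though it takes weeks and exhaustive rinsing.

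Trial this on expendable scraps from the cave before touching the earliest layer. Even 1% of 300 mg covers duplicate carbon and nitrogen measurements.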